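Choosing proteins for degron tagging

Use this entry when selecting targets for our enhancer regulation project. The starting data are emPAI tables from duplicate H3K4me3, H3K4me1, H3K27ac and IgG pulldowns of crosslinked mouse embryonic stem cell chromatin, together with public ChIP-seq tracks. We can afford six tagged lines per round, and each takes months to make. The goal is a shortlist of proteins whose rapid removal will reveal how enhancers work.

Most people would begin by taking everything higher with H3K4me1 and favoring complexes whose subunits agree. That can spend several lines on PRC2, whose removal would chiefly probe promoter repression. Pulldowns reflect the marks over a protein's entire footprint, and Polycomb footprints extend around weak promoters where both H3K4 marks are about equally sparse. The resulting near ties tend to put PRC2 on the enhancer list.

1. Average the duplicates and require at least fivefold enrichment over IgG, so that background proteins do not take up places.
2. Enter a tentative call, promoter for higher H3K4me3 or enhancer for higher H3K4me1. Add the H3K4me3/H3K4me1 ratio, because the label hides the margin.
3. Match the names against a list of PRC1 and PRC2 subunits, including accessory members such as Jarid2 and Mtf2, and flag every match as unreliable. This step matters most. Their enhancer calls may reflect binding around repressed promoters, and subunits agree because they share chromatin. Flag PRC1 even when it falls on the promoter side.
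4. Set other near ties aside as ambiguous, since equal recovery does not establish binding to both elements.
5. Compute emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)] as a rough activity ranking. Use it only at emPAI of about 0.1 or above, because faint detections are noisy. A low value with a near tie suggests repressed promoters but is not proof.
6. Correlate available binned ChIP-seq signals with each mark, and view both marks across complete domains with several kilobases on either side, because summits omit most of the footprint. Use the margins of incorrect calls to define a near tie, and record accuracy by class with Polycomb included and excluded. Redo this when cells or fixation change, since the supporting evidence is limited.
7. Choose the six targets from unflagged proteins with a clear H3K4me1 lead. Allow for promoter effects after depletion, because real enhancer binders often occupy promoters as well.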